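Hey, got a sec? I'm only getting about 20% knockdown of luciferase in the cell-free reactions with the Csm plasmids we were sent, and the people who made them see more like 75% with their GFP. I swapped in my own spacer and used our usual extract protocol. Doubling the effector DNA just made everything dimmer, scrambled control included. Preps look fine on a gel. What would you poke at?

I'd suspect your spacer first. Check that the crRNA is antisense to the mRNA, then try three or four sites near the ribosome binding site and early coding sequence, since an active complex may not repress at a late site. The dimmer scrambled control suggests resource competition or prep contaminants, so return to the original DNA dose.

The quickest test is their GFP reporter and guide in your extract, alongside luciferase, each with a scrambled control. If GFP drops about 75%, focus on your spacer or transcript, especially if a T7 promoter is outrunning Csm.

If both are weak, check whether your usual protocol expresses the effector before the reporter goes in. That head start helps Cascade but can erase Csm repression, so add all the plasmids together. Then try fivefold less reporter. Failing that, column-clean the plasmids, since gels won't reveal salt or RNase, and borrow some of their extract.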